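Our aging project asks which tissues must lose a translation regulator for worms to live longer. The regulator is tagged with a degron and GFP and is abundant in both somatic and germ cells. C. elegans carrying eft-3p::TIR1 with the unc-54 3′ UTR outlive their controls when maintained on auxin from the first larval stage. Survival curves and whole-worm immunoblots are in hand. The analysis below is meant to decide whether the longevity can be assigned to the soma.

The primary measurement for assigning tissue will be regulator abundance inside germ cells. This driver can deplete germline targets despite its somatic design, and germline changes can themselves alter lifespan. Neither survival controls nor whole-worm blots separate these explanations. Support for such depletion is thin and inconsistent across labs, so it must be checked for this protein.

At the lifespan assay's auxin dose, sample larvae and adults. Use a separate germline marker to find each gonad's midplane and average GFP over three distal areas. Compute the retained fraction as (test − background)/(reference − background). Untagged worms with driver and marker supply background, and tagged worms lacking TIR1 supply the reference. Measure every driver without auxin as well, because siblings may already be partly depleted.

Then compare survival using germline sun-1p::TIR1 and single-tissue drivers such as intestinal ges-1p::TIR1. Longevity with preserved germline protein supports somatic action. Longevity with sun-1p shows a germline contribution, while a negative result counts only if depletion is at least as deep as with eft-3p. Confirm with germline-restricted versus whole-animal RNAi.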